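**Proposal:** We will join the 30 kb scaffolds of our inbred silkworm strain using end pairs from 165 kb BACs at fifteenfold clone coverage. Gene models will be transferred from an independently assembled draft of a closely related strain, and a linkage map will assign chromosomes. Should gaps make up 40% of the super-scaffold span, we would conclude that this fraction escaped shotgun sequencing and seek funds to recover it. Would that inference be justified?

**Review:** The gaps here are calculated from tethers five or six times the length of the tethered fragments. With that disparity, fragments lying between a tether's ends are easily recruited into a different chain. A blank then means only that this particular chain lacks the material, which may be sitting in another that covers the same region.

In rice, BAC linking of scaffolds this size inflates the assembly substantially despite dense ends. I suspect the same would happen in silkworm. The 40% would then overstate what is missing, and you would be paying to recover sequence you already own. A total span far above the expected genome size would be the warning sign.

Please make intermediate-range linking a required step ahead of the BACs. The related strain's draft could provide it with no sequencing cost, even if fragmented. Check its collinearity against your linkage map, then join scaffolds that unique anchors place in succession on one of its scaffolds, with two supporting observations per join. Import their arrangement and approximate spacing, but no bases. If the strains prove rearranged, use 40 kb fosmid ends instead. Add the BAC pairs afterwards, and reassess span and gap content before budgeting for gap closure.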